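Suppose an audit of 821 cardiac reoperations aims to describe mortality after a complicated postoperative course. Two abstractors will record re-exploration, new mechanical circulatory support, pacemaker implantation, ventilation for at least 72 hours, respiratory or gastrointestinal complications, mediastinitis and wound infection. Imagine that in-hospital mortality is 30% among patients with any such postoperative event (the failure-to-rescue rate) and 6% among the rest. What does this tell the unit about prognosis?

I'll start with rough numbers, since the frequency of complications isn't given. If about a third of the patients have an event, that is some 270 patients with 81 deaths, against 550 with 33 deaths.

Could mechanical support be producing the 30% by itself, given that it often goes to patients already close to death? Suppose 40 patients receive it and 60% of them die. Removing them all leaves 57 deaths among 230, or about 25%, still four times the rate in the rest. To bring that down to 6%, supported patients would have to account for roughly 70 of the 81 deaths, which seems unlikely when prolonged ventilation, mediastinitis and gastrointestinal complications carry substantial mortality of their own. Besides, circulatory failure needing support is a real complication, and death despite support is a failed rescue. It belongs in the count.

Timing also needs a look. A patient must survive three days to meet the ventilation criterion, and usually longer to develop a wound infection, whereas some deaths occur within hours. Those early deaths can land in the group without a recorded event. If they made up half of my 33, mortality among the remaining patients in that group would be about 3%. So this effect tends to narrow the contrast and cannot plausibly explain it.

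I would tell the unit that a complicated course, as defined here, marks a much worse prognosis: about three in ten such patients die in hospital, five times the rate among the others and 24 percentage points higher. That is a sound descriptive finding and identifies a group deserving close attention. It averages over events as different as pacemaker implantation and circulatory collapse, so it is not the risk for each one, and it does not say how many deaths were preventable.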